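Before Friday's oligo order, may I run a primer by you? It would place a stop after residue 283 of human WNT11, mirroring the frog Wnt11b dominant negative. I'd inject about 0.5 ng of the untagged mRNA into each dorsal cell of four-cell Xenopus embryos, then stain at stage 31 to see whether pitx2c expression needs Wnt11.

Mirroring the frog cut is customary, but here it yields a weak inhibitor that could make Wnt11 seem unnecessary. Put the stop directly after native residue 271. In Xenopus mRNA injections, that human form is about as strong as the 282-residue frog inhibitor. Leave the frog version alone, because the same trim weakens it.

Include full-length WNT11, the frog inhibitor and an injection control. Count absent pitx2c, the typical inhibitor defect, separately from bilateral pitx2c, the typical result of excess signaling. Order the 271 primer on Friday.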